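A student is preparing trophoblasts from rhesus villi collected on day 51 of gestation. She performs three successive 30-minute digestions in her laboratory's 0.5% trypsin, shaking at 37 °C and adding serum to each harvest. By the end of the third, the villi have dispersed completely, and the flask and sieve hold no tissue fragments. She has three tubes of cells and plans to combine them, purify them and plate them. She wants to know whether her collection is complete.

**Question 1. When would ending after three digests lose valuable cells, and does that apply here?**

The loss occurs when gentle digestion leaves villous tissue that still holds trophoblasts. In rhesus villi of about 50–55 days, the first 50 minutes or so in 0.1–0.2% trypsin may release mainly debris and poorly attaching cells. The productive harvest then comes from further digestion of the remaining pieces.

This student has no remaining pieces. Her longer, stronger treatment dispersed the villi entirely, so whatever can be recovered is already in her tubes. More trypsin in an empty flask would release nothing, and rejecting the first three harvests would throw away the whole preparation. Her collection is complete.

**Question 2. How should she process the tubes?**

She should carry on with her plan.

1. Confirm that each harvest contains 10% serum to stop the enzyme.
2. Pellet the cells and combine all three pellets.
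3. Pass the suspension through gauze and then nylon mesh.
4. Layer it over a 30%/65% Percoll step gradient and centrifuge for 20 minutes.
5. Recover and wash the interface band, and count the viable cells.
6. Seed them on collagen, freezing any surplus in 10% DMSO.

**Question 3. How will she know that the culture is fit to use?**

She should apply the ordinary quality checks, since complete dispersal does not establish purity or health. After 24 hours, she should inspect attachment and label one well for cytokeratin 7 (CK7), vimentin and nuclei. Counting 100–200 cells per field, she subtracts the double-positive cells from the CK7-positive cells, divides by total nuclei and multiplies by 100. A value of at least 90% is the target. If she banks cells, she should also thaw a test vial. When those checks are satisfactory, she can use the combined preparation as intended.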